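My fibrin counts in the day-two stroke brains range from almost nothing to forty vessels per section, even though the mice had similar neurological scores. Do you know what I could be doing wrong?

You may be doing nothing wrong. Neurological scores are coarse, and mice with the same score can have quite different infarcts. Fibrin is also patchy, so my best bet is real variation in the lesions, amplified by which sections you count.

Start with the slides you have. Count six to eight sections per brain at matched levels, blinded and with one threshold, and express positive vessels per square millimetre of core, border and opposite hemisphere. Measure the infarct on adjacent cresyl violet sections. Large swings within a mouse suggest sampling, which more sections will average out. Consistent differences between mice that track infarct size are probably biological, so check your occlusion, reperfusion and temperature records.

The main technical suspect is uneven perfusion. Most fibrin antibodies also recognise fibrinogen, so retained plasma can look like thrombus. Look at the opposite hemisphere in your highest scoring brains: signal and red cells there point to poor clearing. Standardise the flush, for example 20 to 30 mL of heparinised saline at about 5 mL/min, followed immediately by fixative. Keep it consistent, since forceful flushing can also dislodge loose thrombi.

At day two, fibrinogen also leaks through the damaged barrier and can outline open vessels. Co-stain with CD31 and CD41, and count only material inside the lumen. If counts instead follow staining day, rerun high and low brains together. Include a section without primary antibody, particularly with a mouse primary, because anti-mouse secondary will bind the IgG that has leaked into the infarct.

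If the spread survives those checks, treat it as real, use one value per mouse and size your next groups accordingly. A fibrin western on the insoluble fraction of each hemisphere would give you a measure independent of section choice.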